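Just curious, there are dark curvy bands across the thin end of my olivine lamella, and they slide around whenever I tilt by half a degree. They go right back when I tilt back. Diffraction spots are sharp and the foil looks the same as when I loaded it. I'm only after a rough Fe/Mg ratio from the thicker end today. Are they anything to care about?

No, those are bend contours, and they are normal. The thin end of a lamella usually curls slightly, and the dark bands mark where the lattice meets the Bragg condition. Tilting changes where that happens, so they slide away and return. Sharp spots and an unchanged foil give you no reason to suspect damage.

Go ahead with your Fe/Mg measurement. Tilt towards the detector if your system needs it, and stay a few degrees off major zone axes to limit channelling. The thicker end absorbs Mg X-rays more than Fe, so the ratio may read slightly high, but entering an approximate thickness and density in the absorption correction is plenty for today.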